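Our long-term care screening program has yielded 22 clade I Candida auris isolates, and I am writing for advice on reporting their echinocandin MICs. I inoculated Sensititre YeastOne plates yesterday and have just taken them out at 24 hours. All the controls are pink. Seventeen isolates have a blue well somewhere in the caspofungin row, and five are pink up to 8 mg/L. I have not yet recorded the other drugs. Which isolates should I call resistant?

The dye in these plates responds to metabolism, and C. auris cells inhibited by caspofungin can remain active enough to turn it pink. A wild type and an FKS1 mutant can therefore give the same fully pink row, and entering your five as above 8 mg/L could create false resistance.

1. Put those five plates over a magnifying mirror now. Compare the growth at the bottom of each caspofungin well with the drug-free control. The MIC is the lowest concentration at which growth is down by about 50%, however pink the well is. Write "growth endpoint" beside it. Report above 8 mg/L only if no well shows that drop.

2. For the other seventeen, use the first purple or blue well. Pink wells often reappear at high concentrations in wild types, and you should disregard them.

3. Read micafungin, anidulafungin and fluconazole by color on every plate. Switching these drugs to growth makes more resistant isolates look susceptible.

4. Make no resistance call from caspofungin alone. Refer any isolate with micafungin or anidulafungin above 0.25 mg/L for FKS1 sequencing or confirmatory testing, even if its caspofungin MIC is low. The tentative CDC breakpoint of 4 mg/L can miss around a third to a half of mutants on these plates. Reduced growth in a pink row, together with both other echinocandins at 0.25 mg/L or less, points toward a wild type.

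5. Validate the growth endpoint before reporting with it, because it is subjective and off-label. Have two blinded readers record color and growth endpoints for sequenced mutants and wild types, including some with fully pink rows. Run reference microdilution from the same suspensions and count both false resistance and false susceptibility. Compare with genotype too, since the reference method can miss mutants.

The support for this approach comes from one laboratory and only clade I mutants, with no link to patient outcomes. Treat 0.25 mg/L as a screening value.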